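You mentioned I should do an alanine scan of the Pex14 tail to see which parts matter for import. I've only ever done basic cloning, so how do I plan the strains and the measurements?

Assuming budding yeast, I'd put the mutants on plasmids in one pex14 deletion strain.

1. Clone PEX14 with its own promoter into a CEN vector and confirm rescue.
2. Replace blocks of four or five residues with alanine, starting with conserved stretches. Order synthetic fragments, Gibson assemble and sequence.
3. Transform the deletion strain carrying an integrated GFP-PTS1 reporter. Include wild type, empty vector and a tail truncation.
4. Image three transformants each, scoring 100 cells apiece blind as punctate, mixed or cytosolic.
5. Spot dilutions on oleate plates for 3 to 7 days at 30 °C, and test a PTS2 reporter.
6. Blot for Pex14 to exclude instability, avoiding tags on the tail.

Split hits into single substitutions. If only the truncation fails, suspect redundant motifs and combine blocks. Spare Pex7, the PTS2 receptor, may hide defects, so before calling a block dispensable, retest with Pex7 lowered about tenfold (tetracycline riboswitch, checked by blot), confirming that wild type still imports.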